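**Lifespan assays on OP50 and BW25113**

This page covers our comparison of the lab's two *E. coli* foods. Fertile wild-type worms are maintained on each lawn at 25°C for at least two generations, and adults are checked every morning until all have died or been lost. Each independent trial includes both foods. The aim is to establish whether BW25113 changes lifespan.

1. Prespecify the generalized Wilcoxon test. These diets mainly alter early mortality, so later deaths can hide a roughly 15% mean lifespan difference from logrank.
2. Run `survdiff(Surv(day, dead) ~ food + strata(trial), data = worms, rho = 1)` in R's survival package to emphasize early deaths.
3. Also report logrank (`rho = 0`), because selecting the smaller p-value inflates false positives.
4. Give the Kaplan-Meier mean difference with its confidence interval, because logrank p-values cannot bound it.
5. Plot log mortality against age to check the timing, since the supporting evidence is limited.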